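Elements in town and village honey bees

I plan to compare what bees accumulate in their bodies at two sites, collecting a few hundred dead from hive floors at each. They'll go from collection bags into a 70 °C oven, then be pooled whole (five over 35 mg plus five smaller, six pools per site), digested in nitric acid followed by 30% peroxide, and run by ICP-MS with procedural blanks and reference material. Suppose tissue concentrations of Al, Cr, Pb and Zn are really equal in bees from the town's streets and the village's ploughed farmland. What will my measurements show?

Your measurements will probably show site differences even though the tissues are identical. Aluminium is likely to be higher in the village bees, lead may be higher in the town bees, and chromium could go either way. Zinc should come out about equal.

The reason is that nothing in your procedure removes material from the outside of the bees. Their branched hairs trap dust, and corpses on a hive floor pick up further debris. Digesting them whole measures all of this along with the tissue.

A rough calculation shows how little is needed. Suppose a pool weighing about 350 mg carries 1 mg of dust, or just 0.1 mg per bee. Soil with 1–3% acid-extractable aluminium would add about 30–90 mg/kg, which could match or exceed the tissue content, and ploughed fields are a ready source. Street dust with 100–200 mg/kg lead would add about 0.3–0.6 mg/kg, against tissue levels likely to be tenths of a mg/kg or less. Either dust could add around 0.1 mg/kg chromium, again a substantial share. Zinc is different because bees naturally contain roughly 100 mg/kg, so even dust with 500 mg/kg would add only 1–2%. The actual gaps will depend on the dust load at each site.

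Blanks and reference material will not reveal this, because the metal really is in the sample and is being measured correctly. Six pools and balanced bee sizes will not remove a bias shared by a whole site.

Wash the bees before drying, using a brief, consistent dilute detergent wash followed by ultrapure water, and analyse some unwashed pools and the washings to see what came off. Washing leaves swallowed dust and pollen, so for a strict tissue comparison, use freshly collected bees and remove their guts. Otherwise, report the results as the total in and on the bees.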